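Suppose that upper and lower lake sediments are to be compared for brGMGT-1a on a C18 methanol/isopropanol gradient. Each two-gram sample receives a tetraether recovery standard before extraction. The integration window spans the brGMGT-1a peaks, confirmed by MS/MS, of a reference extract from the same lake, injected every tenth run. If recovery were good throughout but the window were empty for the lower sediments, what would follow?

Failed extraction is the first explanation that comes to mind, and the recovery standard disposes of it.

An empty window is only as informative as its placement. When the position is inferred from a different class of compound, the analyst may be looking where only that class would appear. Bridged isoprenoid tetraethers, for example, run minutes ahead of their unbridged forms, whereas brGMGT-1a gives twin peaks about 0.4 and 0.7 minutes behind brGDGT-1a. A window copied from the isoprenoids misses it.

Here, however, nothing has been inferred across classes. The window comes from the target itself, from the same lake and in the same analytical sequence. The ordinary reading stands, and brGMGT-1a should be reported as below the detection limit in the lower sediments.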